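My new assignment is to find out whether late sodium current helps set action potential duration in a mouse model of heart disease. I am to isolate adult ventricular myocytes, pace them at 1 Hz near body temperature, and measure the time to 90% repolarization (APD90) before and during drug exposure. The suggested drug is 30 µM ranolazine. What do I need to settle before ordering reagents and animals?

The drug has to change. That concentration of ranolazine does inhibit late current, but it makes mouse APD90 longer, even though its familiar off-target, the potassium current IKr, is negligible in these cells. I'll order the more selective eleclazine and use 10 µM, which shortens APD90. Healthy cells shorten too, so I need treated wild-type cells, and I can't read a response as excess late current. I'll compare percentage changes from baseline with time-matched vehicle, and credit late current only if an unrelated selective blocker also shortens APD90.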